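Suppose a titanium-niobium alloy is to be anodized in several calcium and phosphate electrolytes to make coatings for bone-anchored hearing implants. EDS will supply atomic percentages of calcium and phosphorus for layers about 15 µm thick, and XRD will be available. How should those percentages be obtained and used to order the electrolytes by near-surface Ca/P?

EDS counts X-rays from whatever volume the beam excites, so R = atomic % Ca / atomic % P describes that volume. From above, it includes any surface deposit and a range of depths. On a polished section, it lies at a chosen depth in freshly exposed material.

Write R(face) = R(section) + d. Choosing R(face) nearest 1.67 then favors a section ratio near 1.67 − d. On grade 4 titanium anodized in orange-juice electrolytes, d can reach several tenths at 12 kV, enough to eliminate a mostly hydroxyapatite coating. Depth blending and residue removal are both unproven explanations. Since d varies between coatings, no fixed subtraction will do.

R(section) must therefore be measured. After face-on EDS and thin-film XRD, cut and polish each coating. Run three line scans at 12 kV and 5,000–10,000×, three points per micrometer, and calculate R over the outermost 2 µm.

Is this certain to work? No. Sections match XRD better overall, but their absolute accuracy is unestablished, and d needs checking on this alloy. Report both ratios, order the electrolytes by R(section), and accept XRD's verdict on hydroxyapatite.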